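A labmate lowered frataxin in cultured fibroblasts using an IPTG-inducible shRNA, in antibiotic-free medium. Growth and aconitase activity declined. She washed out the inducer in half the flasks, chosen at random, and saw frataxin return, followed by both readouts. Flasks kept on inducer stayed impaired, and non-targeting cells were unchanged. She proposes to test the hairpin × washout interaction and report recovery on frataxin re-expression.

Her plan is sound. Washout becomes ambiguous when the inducer is doxycycline, which inhibits mitochondrial translation and may selectively harm deficient cells. Removing it then relieves a stress as well as the knockdown, and healthy controls cannot separate the two. That situation calls for an shRNA-resistant transgene at near-normal levels under continued drug, with washout as a comparison. Even there, labs report mixed findings, so one should check by treating cells depleted another way.

These cultures were induced with IPTG, which acts on the lac repressor and is not an inhibitor of mitochondrial translation. Washing it out removes no such stressor, so she has no need to redesign the experiment.

She should fit hairpin, washout and their interaction, using independent cultures as replicates, and report the interaction with its confidence interval. Plotting frataxin beside aconitase activity and growth will show the order of recovery. With the usual confirmation of hairpin specificity, such as a second independent shRNA, she can report the result as proposed.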